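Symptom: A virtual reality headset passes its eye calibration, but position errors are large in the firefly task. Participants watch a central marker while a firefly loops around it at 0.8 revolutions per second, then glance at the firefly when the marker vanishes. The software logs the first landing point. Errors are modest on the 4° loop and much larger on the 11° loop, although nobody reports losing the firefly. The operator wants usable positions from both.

Likely cause: Saccades undershoot circling targets even when those targets are easily tracked. Your outer firefly covers about 55°/s, enough to lose over a quarter of the required amplitude. Recalibration cannot remove a real undershoot.

Fix: Decide what fraction of the radius saccades must reach. For 85%, hold travel to about 20°/s by setting revolutions per second to 20/(2π × radius). Leave the small loop alone and slow the large one to 0.29.

Check: This scaling is approximate, so compare both loops with motionless fireflies, disabling any filter that discards short landings.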